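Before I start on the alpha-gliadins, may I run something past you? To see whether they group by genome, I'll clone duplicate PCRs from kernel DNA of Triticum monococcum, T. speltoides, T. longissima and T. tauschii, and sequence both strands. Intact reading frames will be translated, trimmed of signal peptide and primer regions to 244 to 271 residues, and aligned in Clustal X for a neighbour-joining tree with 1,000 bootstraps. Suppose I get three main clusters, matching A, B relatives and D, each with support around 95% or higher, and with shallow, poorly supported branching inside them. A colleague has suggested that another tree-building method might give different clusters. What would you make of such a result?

Your colleague's concern matters most where branches are short and the signal is weak. Neighbour-joining can be misled by very unequal evolutionary rates, and bootstraps would not reveal that bias. However, these are closely related proteins with little saturation, so overturning three clusters at around 95% would take a strong systematic distortion. Likelihood or parsimony would probably just reshuffle the shallow branches.

Among the handling steps, PCR can introduce substitutions and join paralogues into chimeras, while amplification and cloning can alter glutamine-codon repeats. With each species amplified separately, though, chimeras stay within a genome, and scattered errors would hardly create three matching groups. Your duplicate PCRs help expose them, and trimming removes primer-imposed sequence.

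Alignment of the polyglutamine stretches is also ambiguous, but it would have to supply most of the group-defining differences to mislead you. That is unlikely given the alignable sequence elsewhere, and rerunning without those stretches is easy.

I would read the result as good evidence that your intact alpha-gliadins group by genome: monococcum as A, speltoides and longissima as the B relatives, and tauschii as D. Expect another method to recover those three clusters, and treat the relationships within them as unresolved.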